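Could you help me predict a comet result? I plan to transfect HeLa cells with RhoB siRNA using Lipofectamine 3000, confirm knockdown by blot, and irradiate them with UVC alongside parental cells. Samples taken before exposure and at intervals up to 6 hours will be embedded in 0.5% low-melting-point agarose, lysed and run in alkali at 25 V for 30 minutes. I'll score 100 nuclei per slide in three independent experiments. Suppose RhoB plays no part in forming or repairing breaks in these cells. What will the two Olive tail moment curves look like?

The shape of the curves depends on what the alkaline comet assay detects after UVC. The main lesions are cyclobutane pyrimidine dimers and 6-4 photoproducts, which are not strand breaks and give little tail by themselves. Most of the signal comes from nucleotide excision repair, which cuts the damaged strand and leaves a short-lived gap until synthesis and ligation close it. Tail moment therefore follows the balance between incision and sealing. It climbs as repair begins, then tends to fall as the rapidly repaired 6-4 photoproducts are cleared. Slower dimer repair and stalled replication forks can keep it above baseline for hours.

The two groups differ in transfection as well as in RhoB, since the comparison is with parental cells. For that to separate the curves, the lipid or siRNA would have to break DNA or appreciably alter repair. HeLa cells tolerate routine siRNA lipofection well, and by the usual two or three days allowed for knockdown, any effect on tail moment should be small beside the UVC response. It would take substantial toxicity to change that, and your pre-exposure samples would show it as raised tails.

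If RhoB has no role in forming or repairing breaks, both groups receive the same lesions, incise them at the same rate and seal the gaps equally quickly. Some scatter will remain between runs, so the three experiments are the replicates for comparison, rather than the individual nuclei.

You should see two essentially overlapping curves. Both will start low, rise to a similar peak within roughly the first hour or two, and decline towards baseline, probably incompletely by 6 hours. A high dose would flatten or delay that decline in both, with no consistent difference between knockdown and parental cells.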